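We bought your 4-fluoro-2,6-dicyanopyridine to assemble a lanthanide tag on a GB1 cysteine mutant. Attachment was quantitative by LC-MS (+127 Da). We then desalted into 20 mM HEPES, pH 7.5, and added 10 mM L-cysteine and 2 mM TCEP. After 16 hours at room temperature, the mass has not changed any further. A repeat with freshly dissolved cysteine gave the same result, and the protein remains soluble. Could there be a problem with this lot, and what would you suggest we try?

The lot is very unlikely to be at fault, since quantitative addition of 127 Da is just what the intact dicyanopyridine should give. My best bet is that the second step needs salt and much more cysteine. In salt-free buffer, 10 mM cysteine can leave both nitriles untouched overnight. The pH is also worth checking.

- Add 300 mM NaCl and raise the cysteine to about 0.5 M. Both speed the condensation, and salt alone will probably leave the tag half built. Dissolve the cysteine fresh, adjust to pH 7.5 before it meets the protein, and incubate with 10 mM TCEP at room temperature in a nearly full, closed tube. About 30 minutes should be enough.
- Measure the pH of your failed mixture. Cysteine hydrochloride and TCEP hydrochloride at your concentrations can overwhelm 20 mM HEPES, and acid slows the reaction sharply. Neutralise both stocks and use 100 mM buffer.

To distinguish these, run small aliquots with 10, 100 and 500 mM cysteine in 300 mM NaCl, plus 10 mM without salt, all at a verified pH of 7.5, and take masses at 30 minutes and overnight. Relative to untagged GB1, expect +231 Da for one condensation and +335 Da for the finished tag. If conversion needs salt and rises with cysteine, those were limiting, whereas success at 10 mM without salt points to pH.

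If conversion remains partial, try 37 °C, which GB1 normally tolerates. If nothing reacts, mix a little reagent with the same concentrated cysteine and salt without protein and check for condensation products by LC-MS. Failure there would justify sending us the data and lot number.

Your existing labelled protein should still be usable. Spin out any white cystine precipitate, and once the tag is complete, desalt thoroughly into phosphate-free buffer before adding the lanthanide.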